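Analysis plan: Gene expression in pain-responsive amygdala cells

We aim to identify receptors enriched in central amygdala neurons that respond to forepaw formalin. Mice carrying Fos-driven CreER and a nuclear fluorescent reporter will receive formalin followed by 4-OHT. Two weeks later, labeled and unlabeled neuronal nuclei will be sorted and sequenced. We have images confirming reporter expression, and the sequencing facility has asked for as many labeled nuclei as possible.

A receptor list obtained by dosing early for maximum yield could partly describe neurons that respond to restraint and needles. Sorting cannot distinguish them from formalin responders. We will therefore provisionally give 4-OHT at five hours, when the procedural response should have subsided but formalin activity continues.

Support for that interval is limited, so histology will precede sequencing. Habituated, singly housed, unanesthetized mice will receive formalin or saline, followed two or five hours later by aqueous 4-OHT at 50 mg/kg intraperitoneally. Another group will receive 4-OHT only.

For each side and subdivision at matched levels, we will divide labeled-cell density by primary visual cortex density, provided treatment leaves the latter unchanged. Mice will be the replicates.

Sequencing will proceed at the delay where saline approaches the 4-OHT-only level and formalin clearly exceeds saline. If nuclei are scarce, we will pool animals and keep that delay. Candidates from five-hour labeling will be attributed to neurons active as sensitization emerges, since exclusively acute responders may be missed.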